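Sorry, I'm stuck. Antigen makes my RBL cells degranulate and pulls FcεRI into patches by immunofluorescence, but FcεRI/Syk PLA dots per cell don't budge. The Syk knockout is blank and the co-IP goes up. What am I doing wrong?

Probably nothing, apart from relying on dot counts. Antigen gathers the receptors into patches, where neighbouring PLA products may merge into one larger spot, so recruitment can rise while the count stays flat. Labs differ on whether clustering raises counts, so check this in your own cells. Degranulation and the co-IP say the biology is working, and the blank knockout shows the signal depends on Syk.

The quickest check uses your existing images, provided they aren't saturated. Subtract background and measure mean spot area, total PLA area and integrated intensity per cell with Analyze Particles in Fiji. Use one threshold that excludes knockout background but keeps resting dots, and skip watershed, circularity filters and tight size limits, which would split or discard enlarged spots. Bigger, brighter spots after antigen would fit increased association, provided amplification times matched and the difference survives modest threshold changes. Choose the measure that most reproducibly separates resting from stimulated cells, and fix it before your next experiments.

If resting cells are already crowded with dots, the assay may also be at its ceiling. Try the primaries at twofold, fourfold and eightfold greater dilution and shorten amplification, say from 100 to 60 minutes, until resting cells have only a few distinct dots. Treat area and intensity as semiquantitative, since crowding also limits the reaction itself.

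If area and intensity are flat too, check timing. Syk recruitment peaks within the first few minutes, whereas large patches and accumulated degranulation are often scored later. Fix at 0, 1, 2, 5 and 15 minutes by adding formaldehyde directly, and include your exact co-IP condition. Keeping one resting and one stimulated sample with the Src-family inhibitor PP2, at about 10 µM, will help show how much signal depends on receptor phosphorylation.

The remaining suspect is epitope access. Syk binds the phosphorylated gamma-chain tails, so an antibody against that region may miss precisely the complexes you want, while an extracellular alpha-chain antibody sits across the membrane and may compete with IgE. Try an antibody against a cytoplasmic part of the beta chain away from its ITAM, with a Syk antibody that binds outside the SH2 domains.

Should it still not move, measure Syk or phospho-Syk enrichment in receptor patches by ordinary immunofluorescence, or follow Syk-GFP by TIRF in your knockout. Either suits clustered receptors better and, alongside the co-IP, would make a convincing case.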